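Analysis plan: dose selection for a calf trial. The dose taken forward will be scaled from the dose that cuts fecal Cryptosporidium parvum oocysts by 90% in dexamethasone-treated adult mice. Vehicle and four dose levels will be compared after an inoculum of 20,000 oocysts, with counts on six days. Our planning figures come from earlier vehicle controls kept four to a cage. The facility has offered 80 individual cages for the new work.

Housing. Mice will stay in fours. Every percentage reduction depends on the vehicle arm, and isolation can lower its output roughly tenfold or more, leaving around four in ten mice without detectable shedding. A further 90% fall could then lie below the detection limit, making different doses look alike and misdirecting the calf trial. The size of this housing effect is uncertain, and its influence on drug response is untested.

Allocation. Twenty cages will be randomized, four per arm, blocked by shipment. The number of independent animals required will be multiplied by 1 + 3ρ for within-cage correlations of 0.1, 0.3 and 0.5, and cages added if necessary. Pellets will be collected directly from marked animals.

Model. Each mouse contributes log(mean count + 1), including nonshedders. We will fit a dose-response curve with a random cage effect and report the target dose with its confidence interval.

Acceptance. No dose goes forward unless about 90% of controls shed at the planned intensity. Selected counts, including negatives, will be confirmed by quantitative PCR, and changes in group size reported.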